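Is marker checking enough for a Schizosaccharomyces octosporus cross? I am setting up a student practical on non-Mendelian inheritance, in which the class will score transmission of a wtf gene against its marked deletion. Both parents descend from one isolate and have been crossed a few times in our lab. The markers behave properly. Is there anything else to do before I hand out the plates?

Yes, sequence the gene's closest paralogs in both strains you will hand out. Even between related stocks, gene conversion during a cross can turn a paralog into an antidote that weakens or hides drive while every marker looks normal. Start with antidote-only copies, amplify from unique flanks, and Sanger-sequence whole genes. Compare them with the reference and the driver, looking for copied tracts, especially in the last exon. Replace suspect stocks or delete the locus in both. The laboratory evidence is one event in S. pombe, so confirm by crossing with and without the suspect allele.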